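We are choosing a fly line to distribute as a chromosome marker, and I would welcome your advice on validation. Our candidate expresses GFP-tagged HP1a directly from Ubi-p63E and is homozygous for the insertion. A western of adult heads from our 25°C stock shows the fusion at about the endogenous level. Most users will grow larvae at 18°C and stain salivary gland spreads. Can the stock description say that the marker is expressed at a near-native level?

Your blot describes flies grown seven degrees warmer than the ones your users will dissect, and it samples a different tissue. You might expect cooling to reduce expression, as it does with GAL4/UAS, but Ubi-p63E transgenes can yield more protein at 18°C. That expectation rests only on MSL1 and MSL2 expressed together at 86Fb, so it needs testing for HP1a at your site. I would hold the description until you have done the following.

First, set up several independent cultures of the homozygous line at each temperature, with wild-type cultures beside them. Dissect salivary glands from wandering third-instar larvae of the sex your users will examine. Getting this material right matters most.

Second, probe with an HP1a antibody that detects both the fusion and the native protein. Include a loading control and any partners relevant to the intended use. The wild-type glands define the native level.

Third, read the bands against serial twofold dilutions of your strongest extract. Divide each fusion signal by its loading control, then divide the 18°C value by the 25°C value to obtain R. Compute a confidence interval for mean log R over the independent cultures. If its lower limit exceeds zero, you have evidence of more marker in the cold.

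Fourth, prepare spreads at both temperatures, comparing each with HP1a staining in wild-type larvae grown alongside. Check whether any additional bands appear in the cool-reared marker line.

Should you want to explain a rise, measure transgene RNA and try an unrelated reporter under the same promoter at that site. Protein measurements alone cannot separate synthesis from stability.

Finally, state the tissue, temperature and copy number with the expression level. If R is near one and the gland level resembles wild type, your proposed description is reasonable for both conditions.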